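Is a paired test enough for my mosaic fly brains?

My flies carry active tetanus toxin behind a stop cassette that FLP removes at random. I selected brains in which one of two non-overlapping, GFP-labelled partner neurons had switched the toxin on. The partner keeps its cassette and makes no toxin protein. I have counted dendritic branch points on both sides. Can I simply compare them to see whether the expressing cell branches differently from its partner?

Yes. Subtract the partner's count from the expressing cell's count in each brain, then report the mean difference and its confidence interval. A paired t test is suitable if those differences are roughly normal.

An extra baseline becomes important when the reference cells express inactivated toxin, such as IMPTNT-V, which may remain weakly active and mask a small branching change. Your reference cells express the reporter without any toxin protein, so that concern does not apply. Go ahead with the paired analysis, using the number of brains as your sample size.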